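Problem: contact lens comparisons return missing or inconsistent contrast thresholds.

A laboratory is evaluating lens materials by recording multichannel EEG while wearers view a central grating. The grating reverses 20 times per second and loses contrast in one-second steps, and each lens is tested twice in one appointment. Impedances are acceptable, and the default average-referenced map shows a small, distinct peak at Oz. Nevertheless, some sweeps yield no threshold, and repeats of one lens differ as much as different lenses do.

A likely cause is background activity shared across the posterior scalp. The whole-head average retains most of it and can introduce distant muscle and movement artifacts, burying weak responses. A nearby reference seems risky because it subtracts some response, but with a focal peak it can remove a greater fraction of the noise. Step 2 is therefore the main remedy.

1. Repair bad channels, particularly occipital ones. Verify that the peak remains compact and near Oz with every lens.
2. At each time point, subtract the mean of Oz, O1, O2, POz and Iz from all channels. Oz then equals 0.8 times its difference from the mean of the other four. This approximates a Laplacian, and the 0.8 has no effect on z.
3. Average the trial waveforms for each lens, repeat and contrast step, then extract the Fourier amplitude at 20 Hz.
4. Calculate z = (amplitude − mean of noise bins) / standard deviation of noise bins. Use six bins per side, leaving out the two that touch the response bin.
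5. For each wearer and lens, choose the one electrode with the highest mean z in the higher-contrast half of the sweep. Never average the five reference waveforms, which would produce a flat line.
6. Scan from high contrast to low. Record the last nonsignificant step that has z above 2.33 in at least three of the four steps before it.

To verify the fix, process the recordings with both references. Compare z-scores, missing thresholds and ICC(3,1) between repeats, bootstrapping wearers for intervals on the differences. Lower microvolt values are expected.

The benefit is not established for lens testing or across days, and should not be assumed for spatial frequency sweeps. It may vanish if the response is broad or lateralized, or if noise is mostly independent between electrodes. Even repeatable EEG thresholds can track perception poorly, so obtain behavioral measurements before claiming that a lens improves sight.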